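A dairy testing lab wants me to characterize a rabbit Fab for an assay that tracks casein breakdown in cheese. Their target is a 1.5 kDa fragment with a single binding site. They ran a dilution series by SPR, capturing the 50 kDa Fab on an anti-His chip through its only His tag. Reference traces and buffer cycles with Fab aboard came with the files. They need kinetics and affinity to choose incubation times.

Normally I would double reference and fit everything to one 1:1 model, but that assumes Fab leaves equally fast with and without antigen. Binding seems able to knock extra Fab off an anti-His surface, and no buffer cycle can mimic that. With a fragment this light, a 1% loss wipes out roughly a third of the maximum signal. The plateau comes too early, which skews ka, and forcing the tail to zero should exaggerate kd.

1. I'll make both subtractions and inspect before fitting. I'm watching for sagging injections or subzero tails that deepen with dose, and I must exclude casein fragment sticking to the reference. Clean curves can have the normal global fit.
2. For affected data, I'll export the traces and discard the association points after each plateau. What remains gets R = Req × (1 − exp(−kobs × t)).
3. I'll plot kobs against molar concentration C and read ka from the slope.
4. I'll fit each dissociation separately to R = A × exp(−kd × t) + offset, counting from when injection stops. Allowing a negative offset is essential, because departed Fab lowers the floor.
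5. I'll compute KD = kd/ka. If the transitions are too quick to measure, I'll give only KD, fitting Req = Rmax × C/(KD + C) to the plateaus before they sag.
6. I'll verify a straight kobs plot, an intercept consistent with kd, and no upward trend in kd with dose. Then I'll refit with different windows and without the strongest sample.

Some bias could remain, since the cause is unproven and the correction hasn't been verified by another technique. If the numbers shift or the residuals bend, I'll ask for a run with biotinylated Fab. My summary will name the excluded data, antibody format and capture method. If their cheese assay will use whole IgG, they should measure that, because its affinity can differ even without avidity.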